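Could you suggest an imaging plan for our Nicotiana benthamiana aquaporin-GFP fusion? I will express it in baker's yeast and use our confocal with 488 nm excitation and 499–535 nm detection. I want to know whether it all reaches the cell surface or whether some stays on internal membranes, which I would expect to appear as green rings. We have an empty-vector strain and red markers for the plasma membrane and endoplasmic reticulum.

Your usual settings will do. Green rings need special scrutiny when they surround chloroplasts, whose own fluorescence mimics envelope GFP in N. benthamiana mesophyll protoplasts. Your host is yeast, which has no plastids, and expressing a plant gene does not change that.

1. Grow the fusion and empty-vector strains in the same medium, and harvest them at the same growth stage.
2. Set laser power and gain so that the fusion is bright without saturating. Image the empty-vector cells at those settings as your routine background control.
3. Coexpress each red marker with the fusion, and acquire the two colors sequentially through the middle of the cells.
4. Score many healthy cells from independent cultures. A ring around the nucleus that follows the reticulum marker indicates protein in that compartment.
5. Compare peripheral signal with both markers, because yeast also has reticulum just beneath its surface.

There is no reason to book lifetime imaging. Treat rings that stand clearly above the control as GFP, and assign them by the markers they follow.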